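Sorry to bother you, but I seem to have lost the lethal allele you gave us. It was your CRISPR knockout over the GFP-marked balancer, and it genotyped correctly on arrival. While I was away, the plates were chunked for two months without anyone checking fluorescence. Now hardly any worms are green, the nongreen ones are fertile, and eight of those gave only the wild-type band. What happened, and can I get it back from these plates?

You can quite possibly get it back, as long as some green worms remain. Most likely a wild-type chromosome got in, through a stray worm or recombination with the balancer, and its descendants outgrew the balanced animals during chunking. Your fertile nongreen worms are that population, so there's little point testing more.

Single every green worm you can find today, up to 30 or so, choosing L4s or younger so they haven't mated. Let them lay, then genotype the mothers alongside N2 and, if you kept it, the original lysate. Green alone isn't enough, because the balancer may now sit over a wild-type chromosome. Keep lines that carry the knockout band and whose nongreen progeny all show the lethal phenotype, and confirm that for another generation.

Look for the oldest plates too, however starved. Dauers survive for months and may predate the takeover, so chunk or wash them onto fresh food and pick greens.

If a carrier keeps throwing fertile nongreen offspring, cross the allele to a fresh balancer stock and follow it by PCR. If no carriers turn up, check whether anyone froze the strain on arrival, or ask me about a replacement. It's no bother. Once it's back, freeze several vials and maintain it by picking green animals and checking their broods.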